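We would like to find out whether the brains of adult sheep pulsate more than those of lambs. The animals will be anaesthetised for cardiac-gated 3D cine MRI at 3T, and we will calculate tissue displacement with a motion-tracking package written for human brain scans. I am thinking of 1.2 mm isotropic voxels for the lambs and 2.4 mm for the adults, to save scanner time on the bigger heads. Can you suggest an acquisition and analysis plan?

Most people would scan each group at its convenient resolution, match the matrix and smoothing afterwards, and assume that the larger voxels could only understate adult motion. That assumption fails in the human brain. There, on 3T balanced steady-state free precession cine, the phase-based optical flow method 3D q-aMRI gives visually consistent fields from 1.2 to 1.8 mm and larger displacements with coarser voxels, even after such matching. The likely reason is that tissue and fluid mix within a voxel, producing brightness changes that are read as movement.

Whether sheep scans behave the same way isn't established. If they do, your design could make adults appear to pulsate more strongly through voxel size alone. I would proceed as follows.

1. Plan on one isotropic resolution for lambs and adults. This matters more than any later processing, and your 1.2 mm protocol is the natural choice.

2. If time makes you want 1.8 mm for all the animals, test it first. In a single session, scan one representative sheep at 1.2, 1.8, 1.2 and 1.8 mm, in that order. To examine the 2.4 mm protocol, use that as the second size instead.

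3. Pad the four volumes to a common matrix and smooth over the same physical distance.

4. Extract displacement in millimetres from the same anatomical regions in each scan.

5. For each region, find the difference between repeats at each voxel size, then the difference between voxel sizes. If the latter is clearly larger, resolution affects your measurement, and you should stay with 1.2 mm.

6. Run the main experiment at the one chosen resolution, with unchanged processing, and compare the age groups in terms of apparent displacement.

Drop the split between fine scans for lambs and coarse scans for adults, and budget for 1.2 mm in every animal while you run the check.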